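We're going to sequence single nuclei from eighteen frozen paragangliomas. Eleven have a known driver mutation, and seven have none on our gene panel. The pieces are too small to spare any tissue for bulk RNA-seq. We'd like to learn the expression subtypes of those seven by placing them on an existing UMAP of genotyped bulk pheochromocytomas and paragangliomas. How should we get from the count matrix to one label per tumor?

Anywhere from almost none to roughly three quarters of the nuclei in these tumors are stromal or immune. A profile summed from everything generally still groups with its bulk counterpart. Sometimes the normal counts displace it, and restricting the sum to neoplastic nuclei recovers the match. Not every lab gets the same result, so try both on your samples.

Select neoplastic nuclei by markers, backed by inferred copy number, and make an all-nuclei and a neoplastic-only sum for each tumor. Quantile-normalize both sets to the reference. Within each set, use the eleven genotyped tumors to estimate each gene's platform offset as mean(expression − reference coefficient for that genotype), and subtract it from all eighteen. Take the map's genes, impute any missing ones from the 15 nearest bulk samples, mean-center, and project with `umap_transform`. Read subtypes from the bulk neighbors.

With no paired bulk to arbitrate, accept a label when both versions give it. For any of the seven with two different labels, examine its normal cells and subtype markers, and report the call as uncertain.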